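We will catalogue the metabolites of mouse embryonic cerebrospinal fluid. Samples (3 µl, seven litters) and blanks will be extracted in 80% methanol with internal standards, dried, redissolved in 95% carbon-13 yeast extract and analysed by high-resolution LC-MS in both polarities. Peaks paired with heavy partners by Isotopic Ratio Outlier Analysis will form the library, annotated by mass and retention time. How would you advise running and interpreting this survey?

The step that sets your coverage is the pairing rule. A light peak with a co-eluting heavy partner gives you a carbon count, an internal reference and good evidence against an artefact. However, the partner exists only if the yeast made that compound and enough survived extraction. Your library will therefore be the overlap between cerebrospinal fluid and yeast extract.

That would matter little for a study of central metabolism, since amino acids, nucleotides and many organic acids are shared. For a catalogue, the loss is substantial. Yeast grown on labelled glucose is not a dependable source of creatine, creatinine, carnitine and its esters, monoamine neurotransmitters, mammalian hormones, or compounds from the maternal diet and microbiota. These could give strong, reproducible peaks and still be rejected, and they include much of what makes this fluid distinctive.

Sensitivity will narrow the overlap further. A compound at 1 µM supplies only 3 pmol in your sample, and the concentrated yeast matrix can suppress its ionisation. A heavy partner corrects the ratio for suppression, but cannot recover a light peak that falls below detection. This should mainly affect trace compounds, so titrate the extract against pooled fluid first.

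As planned, I would expect a credible list of conserved metabolites that misses much of the fluid's composition. Keep the paired peaks as one tier, and also process the data without requiring a partner. Retain unpaired features that clearly exceed the blanks, recur across litters and scale with sample amount, after grouping adducts and isotopes. Run pooled fluid without yeast extract to collect fragmentation spectra, and confirm important identities with authentic standards, including a targeted panel of expected mammalian compounds. Your blanks containing yeast extract will show which heavy partners were available. Absence from the paired library should never be reported as absence from the fluid.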